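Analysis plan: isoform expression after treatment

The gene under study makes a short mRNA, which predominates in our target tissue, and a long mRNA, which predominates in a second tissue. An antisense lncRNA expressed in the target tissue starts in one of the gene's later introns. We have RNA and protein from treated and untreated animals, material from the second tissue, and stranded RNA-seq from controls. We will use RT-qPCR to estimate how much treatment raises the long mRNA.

The primary assay will have its forward primer upstream of the lncRNA promoter, reading in the host gene's direction. That promoter may also drive a sense RNA whose unannotated first exon splices onto the remaining host exons. Primers in those exons would count it as long mRNA, inflating the baseline and shrinking the apparent induction. Both templates would give the same amplicon, so product checks would reveal nothing.

**Mapping.** We will locate the short isoform's terminal exon and the lncRNA promoter, using H3K4me3 or open chromatin tracks where available. We will search the stranded reads for sense coverage restarting near the promoter and for junctions from a new exon into the host. If we find these, or coverage is inadequate to judge, all later exons will be treated as shared.

**Design.** The primary amplicon will lie before the promoter and cross a junction absent from the short mRNA. Splicing is required because antisense transcription may extend beyond its annotated end. Our fallback is a pair in host exons on either side of the promoter, which also demonstrates transcription through it. A distal pair will serve only as a comparison.

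**Calculation.** For each assay we will compute Q = E^(Cq of calibrator − Cq of sample), with E the amplification factor per cycle and the second tissue as calibrator. Fold induction will come from the primary assay after reference gene normalization.

**Verification.** A distal Q greatly exceeding the primary Q will suggest internal initiation, which we will test by 5′ RACE or with a primer in the new exon. Western blotting will establish protein size.

**Scope.** If intermediate isoforms carry our junction, a claim about the longest will require long-range PCR, long reads or protein evidence. The precedent is Trdn in mouse heart, so the extra transcript remains a possibility to be tested at our locus.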